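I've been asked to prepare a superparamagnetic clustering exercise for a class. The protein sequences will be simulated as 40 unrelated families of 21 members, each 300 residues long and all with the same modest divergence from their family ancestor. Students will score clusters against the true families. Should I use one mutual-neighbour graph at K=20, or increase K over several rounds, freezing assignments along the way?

One setting for all groups is awkward when some are sparse and others dense. Loosening it to reach the sparse ones adds links to the dense ones, probably blurring their limits. That may be how a large K can introduce most of its errors among proteins already clustered, even as it places newcomers well. Staging protects those early assignments.

But the conflict needs families that require different values of K, and mine are equally dense by construction. Each sequence has twenty close relatives, so K=20 suits every family alike, and no divergent group will push me higher. I'll use the single graph, scan temperature from near zero until all clusters melt, and have the students score the resulting families.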